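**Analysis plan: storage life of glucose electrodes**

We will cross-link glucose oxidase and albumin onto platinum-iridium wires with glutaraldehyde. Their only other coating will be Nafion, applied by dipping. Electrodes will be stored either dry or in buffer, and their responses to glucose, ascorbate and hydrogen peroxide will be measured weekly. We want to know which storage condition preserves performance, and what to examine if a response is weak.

The usual approach is to track calibration slopes and investigate weak electrodes through enzyme and surface checks. Its flaw is that it can overlook the film-growth recipe when the enzyme is trapped in electropolymerized poly(o-phenylenediamine). On platinum-iridium wire at constant potential, 10 mM monomer gives about 50-fold less glucose sensitivity than 300 mM, with ascorbate blocking nearly unchanged. Labs differ on that trend, so anyone growing such films should compare concentrations themselves.

Our enzyme is cross-linked, and our Nafion is applied as a finished polymer. No film is electropolymerized, so there is no monomer concentration to test.

We will express each weekly glucose slope as a fraction of that electrode's initial slope and compare storage groups, treating each electrode as one replicate. We will also report ascorbate current divided by glucose current, with each at 1 mM. A weak peroxide response will prompt checks of the surface, coating and connections. Weak glucose with normal peroxide will prompt checks of enzyme activity and cross-linking. We will proceed with this standard analysis and choose the storage condition that best retains sensitivity and selectivity.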